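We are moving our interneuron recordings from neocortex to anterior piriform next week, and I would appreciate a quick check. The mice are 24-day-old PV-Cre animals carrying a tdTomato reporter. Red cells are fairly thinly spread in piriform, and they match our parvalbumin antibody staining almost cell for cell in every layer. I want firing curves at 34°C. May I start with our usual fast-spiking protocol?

Yes, go ahead. Borrowed settings can fail when a line labels only a small or displaced subset locally, as G42 does in piriform, because those cells may be another type. Your label matches the stained population, so its spacing simply reflects where parvalbumin cells are. Expect fast-spiking neurons of roughly 75 MΩ, with 0.4 ms spikes, little adaptation and peak rates approaching 200 Hz. Keep your fast sampling and use 50 pA increments, worth about 4 mV each, continuing past a rheobase of several hundred picoamperes until firing plateaus.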